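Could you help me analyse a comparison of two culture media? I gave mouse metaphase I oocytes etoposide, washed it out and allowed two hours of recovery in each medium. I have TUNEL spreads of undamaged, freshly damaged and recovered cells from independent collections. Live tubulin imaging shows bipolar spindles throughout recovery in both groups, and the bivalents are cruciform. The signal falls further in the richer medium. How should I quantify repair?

You can use the ordinary TUNEL comparison. A falling signal becomes suspect when damaged oocytes recover without microtubules, because their bivalents become disorganised and remaining breaks can go unlabelled. Yours kept their spindles and chromosome shape through recovery, so that concern does not apply.

For each medium and collection, calculate (recovered − undamaged)/(freshly damaged − undamaged). Compare these fractions using collections as the replicates, and report the difference with its confidence interval. A consistently smaller fraction in the richer medium supports better repair there.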